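A lipid's head group projects barely a nanometre or so from its surroundings. When lipids are spotted on a membrane, coating it with blocking protein beforehand can abolish a test protein's binding, possibly by covering those tiny heads.

Amyloid-beta fibrils normally brighten the dye thioflavin T. Grown with an amphipol polymer, they can be abundant yet dim, perhaps because polymer obstructs the dye's grooves. In both cases, weak binding understates what is there.

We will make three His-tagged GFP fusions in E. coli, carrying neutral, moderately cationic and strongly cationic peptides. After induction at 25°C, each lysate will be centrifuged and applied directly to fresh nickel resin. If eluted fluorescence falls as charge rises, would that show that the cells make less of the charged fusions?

Match the parts:

| Case | Probe | Site | Possible cover |
|---|---|---|---|
| Lipid | Test protein | Head group | Blocker |
| Fibril | Dye | Groove | Polymer |
| Fusion | Nickel | His tag | Host proteins or aggregation |

The covers are unproven, but cationic fusions often do bind nickel poorly. The trend could therefore reflect capture, and make the charged constructs look falsely unproductive.

Split each unclarified lysate. Give half 0.2% sarkosyl for 15–18 hours at room temperature, then clarify, load and elute with imidazole buffer also containing 0.2% sarkosyl. This can greatly improve recovery of folded protein. Dialyse and verify brightness before comparing fluorescence, and blot the flow-throughs and washes. If capture caused the trend, treatment should reduce those losses and narrow the gap.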